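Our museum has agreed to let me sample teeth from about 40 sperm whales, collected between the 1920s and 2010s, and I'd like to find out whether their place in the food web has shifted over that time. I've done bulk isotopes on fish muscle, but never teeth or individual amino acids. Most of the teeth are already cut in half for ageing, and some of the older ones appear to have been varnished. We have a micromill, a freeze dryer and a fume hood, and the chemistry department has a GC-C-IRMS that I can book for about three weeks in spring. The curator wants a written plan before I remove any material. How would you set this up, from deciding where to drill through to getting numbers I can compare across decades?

I'd measure amino acid δ15N in dentine collagen from the same age window in every whale. Comparing glutamic acid (Glu) with phenylalanine (Phe) helps separate trophic change from baseline change. Propose a pilot on three or four expendable teeth, including a varnished one, so the curator can approve the rest knowing the yield and damage.

- Choose whales matched by sex and region where possible, since both affect diet. Photograph each cut face, count growth layers and date samples by when the layers formed.
- Mill a band well after weaning, such as ages 15 to 20, avoiding cementum. Request 30 to 50 mg from one half, and drill slowly to limit heating.
- Remove varnish and any etched or pencilled surface by discarding roughly the outer 0.5 mm along your track. Check conservation records, and test acetone cleaning in the pilot.
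- Demineralise in 0.25 to 0.5 M HCl at 4 °C, checking daily, then centrifuge, rinse to neutral and freeze dry. EDTA is gentler for fragile material but needs extensive rinsing.
- Run bulk isotopes on 0.5 to 1 mg of collagen. Look for atomic C:N of 2.9 to 3.6, and reclean high samples.
- Hydrolyse 2 to 5 mg in 6 M HCl at 110 °C for 20 to 24 hours under nitrogen. Add norleucine and use the department's established derivatisation, after confirming that their instrument is set up for nitrogen.
- Randomise decades across batches, each with a collagen control. Inject in triplicate, with an amino acid standard every five or six injections.

At four or five samples a day, 40 teeth will take about two weeks, leaving one for setup and repeats. Finish the collagen beforehand and derivatise shortly before running.

Model Glu minus Phe against formation year, allowing for sex and region, and examine Phe separately for baseline shifts, bearing in mind that diet may also move it. Absolute trophic positions are unreliable in whales, so make relative change within one population your main result. Proline minus Phe, sometimes used for whale skin, is inconsistent and may misrank animals in dentine, so check it against teeth from whales of known diet before using it. Correct any δ13C comparisons for the Suess effect.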